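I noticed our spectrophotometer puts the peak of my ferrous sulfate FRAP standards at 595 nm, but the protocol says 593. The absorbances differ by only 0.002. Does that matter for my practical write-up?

No, it doesn't matter. The blue FRAP complex has a broad absorption peak, so readings at 593 and 595 nm are almost identical, and both wavelengths are widely used. A 2 nm shift is within the tolerance of many teaching spectrophotometers, and 0.002 is about the size of ordinary reading variation.

Just use the same wavelength for your blank, standards and samples, so that any tiny difference in sensitivity cancels in the calibration. If you have complete readings at both, use the 593 nm set to match the protocol. There is no need to repeat or correct anything.

In the write-up, state the wavelength you actually used. If you'd like to mention the peak, one sentence will do: "The observed maximum was 595 nm, where absorbance differed from that at the specified 593 nm by only 0.002."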